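In Caulobacter crescentus, strains with engineered expression of OpgH, an essential enzyme thought to make periplasmic glucans, can fail to be recovered in the low-osmolarity complex medium PYE yet be obtainable in M2G minimal medium. The finished depletion strain grows like wild type in PYE with inducer, so someone whose construction fails has little reason to suspect the medium. The difference in construction rests on a brief, unquantified observation in the NA1000 background, covering vanillate-dependent depletion strains and strains that combine an extra opgH allele with inducible cenR overexpression.

The cause is unknown. PYE's low osmolarity may be responsible, or slower growth in M2G may help cells survive construction. Do not assume that adding salt to PYE will substitute for M2G.

Start OpgH depletion strains in M2G at 30°C with the complementing copy induced, and return to M2G when adding reporters or further alleles. For a workable plate recipe of about 500 mL, autoclave 465 mL water with 7.5 g agar. Cool it, then add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA, glucose to 0.3%, selection supplements and the complementing copy's inducer. Vanillate at 0.5 mM supports the finished depletion strain and is a reasonable starting concentration. Allow for slower growth. Depletion is lethal in both media, so M2G cannot replace the inducer or compensate for a broken complementing copy.

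In any organism, healthy growth of a finished strain does not prove that a medium permits its construction, and failure in one medium does not prove that a strain cannot be made. M2G's particular advantage isn't established for other envelope pathways or species. For a similar mutant, run a second medium alongside the usual one by default, since extra plates cost less than weeks of failed attempts.

To diagnose a failure, split the construction and a neutral control between both media with identical inducer and selection, and genotype about 24 colonies per medium. If only the control is recovered, check complementation and construct toxicity. If the control also fails, troubleshoot the procedure.

Liquid PYE remains suitable for growing the finished strains, with vanillate for those that depend on it. If your construction already gives verified clones at the expected frequency in PYE, keep it. If M2G reproducibly improves recovery of your mutant, build in M2G.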